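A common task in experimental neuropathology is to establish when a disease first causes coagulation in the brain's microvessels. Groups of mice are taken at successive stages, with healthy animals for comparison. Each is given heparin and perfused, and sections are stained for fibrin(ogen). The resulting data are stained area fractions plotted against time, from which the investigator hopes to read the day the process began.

Such a curve shows when clots became able to survive the preparation. Perfusion gives a clean background by expelling whatever is loose in the vessels, and newly formed coagula are often loose and transient. Heparin further suppresses their formation. The curve may therefore rise days after coagulation starts, and matched controls give no warning. Although it serves well for established thrombi, onset requires a measurement made without perfusion.

**Observation in life.** Study diseased and healthy mice from the earliest stages, withholding heparin. At 48 and 24 hours before each session, inject 100 µL of 1.5 mg/mL green fluorescent fibrinogen intravenously. Mark the plasma with intraperitoneal 2% Evans blue at 4 mL/kg. Under anaesthesia, thin the skull in short, irrigated bouts to keep it cool. Obtain two-photon stacks from four to six locations and time series lasting 15–45 minutes.

Aggregates shine against the faint circulating label. Keep separate counts of travelling coagula, stationary occlusions and dark, non-flowing segments, which may conceal unlabelled clot. Then perfuse and stain the imaged brains to learn what histology retains.

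**Unflushed sections.** For tissue below the superficial cortex, or where imaging is unavailable, include an unperfused group at every stage. Decapitate deeply anaesthetised mice, remove and bisect the brains quickly, and fix them in cold 4% paraformaldehyde for about 24 hours before cryoprotecting. Plasma will bind fibrinogen antibodies, so accept only distinct aggregates with fibrin-specific or platelet staining. Healthy unperfused brains, fixed after an equal delay, set the threshold and account for clotting after death.

**Interpretation.** Test each preparation against its own controls, with the mouse as the replicate. Give one date for detectable coagula and another for perfusion-resistant deposits. A positive first sample calls for earlier sampling.

The evidence is sparse and largely qualitative, and immersion fixation needs piloting. An early excess seen only without flushing suggests washout, although clot turnover or low statistical power may contribute.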